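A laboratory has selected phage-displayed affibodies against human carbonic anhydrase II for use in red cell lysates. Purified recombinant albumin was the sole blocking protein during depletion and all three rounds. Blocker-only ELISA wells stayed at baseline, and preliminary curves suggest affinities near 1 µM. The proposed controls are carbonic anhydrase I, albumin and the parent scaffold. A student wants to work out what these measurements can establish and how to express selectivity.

Panning recovers clones that escape depletion and then remain on the target. Neither event requires a clone to distinguish the target from its relatives. When a blocker contains such a relative, as milk does for lysozyme, it is tempting to assume that depletion dealt with it. That assumption can fail, so the purified relative must be tested.

Here the list of blocking proteins has one entry, recombinant albumin, which is unrelated to carbonic anhydrase in both sequence and fold. No blocker homologue exists to add. Priority goes to relatives in the intended sample, and red cells are rich in carbonic anhydrase I. The proposed panel is right.

The calculation follows from binding equilibrium. At free binder concentration c, the occupied fraction of an immobilised protein is c/(Kd + c), so the background-corrected response is R = Rmax × c/(Kd + c). When c is well below Kd, occupancy approaches c/Kd. Dividing target occupancy by homologue occupancy cancels c and gives the selectivity, S = Kd(I)/Kd(II).

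1. Immobilise the two enzymes at similar, low densities, so that both are measured in the same orientation.
2. Titrate each affibody over both in twofold steps from about 0.08 to 10 µM. Extend downward if the responses saturate.
3. Test albumin at the top concentration, since binding there suggests stickiness. Use any spare position for an unrelated protein of similar charge to the target.
4. Run the parent scaffold against the same panel to establish whether binding was acquired.
5. Fit both enzymes with the same model. Treat a Kd above 10 µM as approximate, and call affinities apparent if the binders form oligomers.
6. Report S for each clone.

An S near one means no discrimination between the enzymes. A large S, with albumin and the parent negative, supports moving on to lysates as planned.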